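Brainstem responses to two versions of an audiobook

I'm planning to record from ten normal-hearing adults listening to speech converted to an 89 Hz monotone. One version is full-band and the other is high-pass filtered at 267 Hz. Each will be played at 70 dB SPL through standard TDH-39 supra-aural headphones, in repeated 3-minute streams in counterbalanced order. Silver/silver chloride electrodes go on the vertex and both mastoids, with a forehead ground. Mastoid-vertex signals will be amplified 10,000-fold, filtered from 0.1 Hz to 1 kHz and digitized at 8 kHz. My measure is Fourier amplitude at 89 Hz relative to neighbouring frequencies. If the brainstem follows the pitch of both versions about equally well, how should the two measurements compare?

They could differ substantially, probably with the full-band version looking larger, even if the brainstem follows both equally well. TDH-39 coils sit close to your mastoid electrodes and can induce a copy of the audio that rivals the sub-microvolt neural response. Full-band speech contains 89 Hz, so this pickup lands in your measurement bin, adding or subtracting according to phase. The filtered version has almost no 89 Hz energy and largely escapes, although the brainstem still follows its periodicity. Neither counterbalancing nor comparison with neighbouring frequencies removes this imbalance.

Use tube insert earphones with shielded transducers placed away from the leads, and confirm that the peak disappears with the tubes clamped.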